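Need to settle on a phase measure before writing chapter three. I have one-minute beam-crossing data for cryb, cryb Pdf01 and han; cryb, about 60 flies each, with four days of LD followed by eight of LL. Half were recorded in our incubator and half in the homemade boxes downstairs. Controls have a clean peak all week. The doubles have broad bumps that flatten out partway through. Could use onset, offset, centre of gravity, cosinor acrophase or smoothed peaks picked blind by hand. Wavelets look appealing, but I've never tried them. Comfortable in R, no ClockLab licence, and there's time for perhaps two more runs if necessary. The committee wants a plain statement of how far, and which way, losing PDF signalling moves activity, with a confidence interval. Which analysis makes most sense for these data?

I'll use centre of gravity, calculated as a circular mean, because it copes with broad bumps. Onsets, offsets and picked peaks need sharp features, and wavelets add little over eight days. But brightness can erase or reverse the doubles' shift while cryb barely moves, so first I'll measure light at the tubes in both setups.

1. Bin to 30 minutes and calculate each fly's daily phase, excluding flat cycles by one amplitude rule and reporting the losses.

2. Fix one early window for all genotypes, say LL day 2, before the doubles flatten.

3. Estimate each double's circular difference from cryb within each apparatus, pool only if lighting and results agree, and bootstrap flies for a 95% interval, reported as hours earlier or later at that intensity.

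4. Cross-check with cosinor acrophase and plot the difference by day, since a growing gap suggests a period change.

In both spare runs, I'll test about 30 flies per genotype at each of 30, 300 and 1,000 lux. The committee gets a general direction only if it holds at all three.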